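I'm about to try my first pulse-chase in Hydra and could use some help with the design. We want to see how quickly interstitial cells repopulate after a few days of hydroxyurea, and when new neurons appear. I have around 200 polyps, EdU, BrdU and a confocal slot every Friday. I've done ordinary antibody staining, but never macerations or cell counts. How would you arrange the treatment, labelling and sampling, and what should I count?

I'd use macerations to measure repopulation and a single BrdU pulse to date new neurons. BrdU is well established in Hydra, and one label is plenty for a first attempt. Fixed slides keep, so sample on whichever days you need and image on Fridays.

Spend twenty polyps practising first. Put three in about 100 µl of glycerol, acetic acid and water (1:1:13) for 15 to 30 minutes, then flick gently to disperse them. Add an equal volume of 8% formaldehyde, spread on gelatin-coated slides with a drop of 1% Tween 80, and dry overnight. David's 1973 maceration paper shows the cell types.

Treat ninety polyps with 10 mM hydroxyurea for three days, replacing it daily, and keep ninety as controls. Three days can deplete interstitial cells severely, so use two if a small trial leaves almost none. Wash well and feed both groups alike, checking that treated animals can still catch prey.

Macerate at 0, 2, 4, 7 and 14 days after washout, using three tubes of three polyps per group, which takes 45 from each. On day 4, soak the remaining animals in 5 mM BrdU for two hours, also flushing it into the gut to improve uptake. Wash, then sample immediately and 1, 2 and 4 days later, using another 36 per group. Keep the spares for whole mounts. BrdU staining needs about 30 minutes in 2 M HCl before the antibody, so try EdU if that spoils a neuronal co-stain.

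Under phase contrast, count epithelial cells, large interstitial cells in singles and pairs, nematoblasts and neurons, continuing to at least 300 epithelial cells per coded slide. Express each type per epithelial cell, because percentages of the total shift as cells disappear. For the chase, score BrdU in at least 100 neurons per tube. Expect almost none labelled initially and the first after roughly a day, possibly later in treated animals. Each tube is one replicate.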